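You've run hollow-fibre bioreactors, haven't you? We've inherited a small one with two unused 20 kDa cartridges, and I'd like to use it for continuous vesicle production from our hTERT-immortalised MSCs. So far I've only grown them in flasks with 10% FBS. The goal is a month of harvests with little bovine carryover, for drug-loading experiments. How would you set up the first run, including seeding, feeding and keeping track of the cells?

I haven't run one myself, but I'd keep serum in the circulating medium and harvest serum-free from the cell compartment. The 20 kDa membrane retains your vesicles and excludes bovine vesicles and nearly all albumin. Save the second cartridge for run two.

Check the pump, then condition with PBS, basal medium and complete medium for a day each, watching for leaks. For a roughly 20 mL cell compartment, seed about 100 million cells in complete medium, checking this against your model's manual. Circulate 125 to 250 mL with 10% FBS, slowly at first.

Track the cells by daily glucose consumption, plus lactate and pH. Change the medium when glucose halves, and enlarge the reservoir once that happens daily. After about a week of rising consumption, flush the cell compartment with serum-free medium and discard the first two or three harvests, confirming washout by bovine albumin ELISA.

Collect one compartment volume two or three times weekly, clear at 300 g and 2,000 g, purify by size exclusion and freeze at −80°C. Compare particle counts and CD63 or CD81 before pooling.

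The membrane also excludes many serum growth factors, so if consumption keeps falling, put a defined MSC medium in the cell compartment. Test it in flasks now, including its particle background.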